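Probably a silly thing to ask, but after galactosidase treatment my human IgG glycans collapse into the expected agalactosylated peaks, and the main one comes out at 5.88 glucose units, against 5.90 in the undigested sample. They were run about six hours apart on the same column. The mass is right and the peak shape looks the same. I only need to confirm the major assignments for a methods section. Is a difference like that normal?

Yes, that's normal. A difference of 0.02 glucose units is well within ordinary HILIC variation, and assignments are commonly matched to within about 0.1 to 0.2 units. Slight changes in column temperature or mobile phase over six hours can easily account for it.

The correct mass, unchanged peak shape and expected collapse after galactosidase together are enough to confirm your major assignments. A value near 5.9 also fits G0F, the expected main product, on a typical amide column with 2-AB labeling. Removing a galactose shifts a peak by roughly 0.8 to 0.9 units, so your difference is far too small to represent a residue. There's no need to rerun anything.

For the methods section, I'd include:

1. The label, column and dextran ladder calibration, since glucose unit values depend on the system.
2. The galactosidase source and specificity, along with the digestion conditions.
3. The matching tolerance you used for glucose units and for mass.

You could write: "Major glycans were assigned from glucose unit values and mass, and terminal galactosylation was confirmed by beta-galactosidase digestion." If you quote a single value for that peak, use 5.90 from the undigested profile.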